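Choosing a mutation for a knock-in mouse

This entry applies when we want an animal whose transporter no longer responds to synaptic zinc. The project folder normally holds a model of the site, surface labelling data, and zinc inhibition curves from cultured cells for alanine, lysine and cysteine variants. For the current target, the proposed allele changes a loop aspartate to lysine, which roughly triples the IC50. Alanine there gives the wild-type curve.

Choose a position where alanine removes high-affinity inhibition while sparing transport, and put the proposed allele on hold.

1. Start from the alanine result. It shows that this aspartate is unnecessary for inhibition and casts doubt on its contact. A mouse mutated there would probably remain zinc sensitive.
2. Do not count modest lysine or cysteine shifts as confirmation. Lysine can act at a distance, and cysteine can supply a contact that wild type lacks.
3. Question the modelled loop, and measure each candidate's distance to zinc in available structures. This matters because some true ligands are dispensable.
4. Mutate the other candidates to alanine. Keep only variants with good surface expression and uptake, since a transport defect would confound the animal's phenotype.
5. Titrate from submicromolar to millimolar zinc beside wild type and a mutant lacking an essential ligand. That control reveals the background inhibition that even a good allele will retain.
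6. Confirm the loss in the mouse protein before ordering animals. Findings vary between labs, so this reasoning may not hold for every site.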